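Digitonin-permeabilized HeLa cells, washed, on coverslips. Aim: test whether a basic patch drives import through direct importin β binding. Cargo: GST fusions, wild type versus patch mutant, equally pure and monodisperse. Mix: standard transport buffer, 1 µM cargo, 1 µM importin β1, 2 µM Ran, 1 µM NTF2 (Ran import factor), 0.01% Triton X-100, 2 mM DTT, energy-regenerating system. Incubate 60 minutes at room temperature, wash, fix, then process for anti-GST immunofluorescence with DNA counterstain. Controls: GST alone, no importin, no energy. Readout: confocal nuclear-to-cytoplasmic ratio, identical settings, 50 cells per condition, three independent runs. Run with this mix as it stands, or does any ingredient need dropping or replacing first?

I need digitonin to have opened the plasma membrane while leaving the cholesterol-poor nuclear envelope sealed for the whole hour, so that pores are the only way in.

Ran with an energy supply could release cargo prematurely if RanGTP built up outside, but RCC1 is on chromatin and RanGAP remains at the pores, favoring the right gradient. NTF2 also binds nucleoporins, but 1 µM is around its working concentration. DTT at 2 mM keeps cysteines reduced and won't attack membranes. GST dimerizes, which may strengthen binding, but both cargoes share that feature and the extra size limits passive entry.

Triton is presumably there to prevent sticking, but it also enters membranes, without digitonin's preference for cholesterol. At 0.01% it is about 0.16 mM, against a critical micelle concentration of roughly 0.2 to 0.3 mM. Being below that argues against dissolving the envelope, though it leaves subtler leaks open, and I can't calculate my way to an answer on those. Here I have to lean on what has been found experimentally: HeLa nuclei tolerate 0.01% Triton for an hour at room temperature, still shutting out antibodies and building up cargo. That knowledge is limited, so I wouldn't stretch it to higher doses or warmer incubations, but neither is planned.

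I also need to weigh what I'd lose by removing it. My cargoes are monodisperse, which tells me they don't stick to themselves, but says little about their sticking to what remains of the cytoplasm. Any cargo stuck there inflates the denominator of my ratio and could blur the difference between wild type and mutant. Trace Triton tends to reduce that haze, apparently a little better than even 1% BSA, so swapping it for carrier protein offers no obvious gain.

I would run the mix exactly as written. Alongside it, I'd stain two mock-incubated coverslips for a protein inside the nucleus, permeabilizing only one after fixation. Signal in that one alone would confirm that the envelope still excludes antibodies after the hour.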